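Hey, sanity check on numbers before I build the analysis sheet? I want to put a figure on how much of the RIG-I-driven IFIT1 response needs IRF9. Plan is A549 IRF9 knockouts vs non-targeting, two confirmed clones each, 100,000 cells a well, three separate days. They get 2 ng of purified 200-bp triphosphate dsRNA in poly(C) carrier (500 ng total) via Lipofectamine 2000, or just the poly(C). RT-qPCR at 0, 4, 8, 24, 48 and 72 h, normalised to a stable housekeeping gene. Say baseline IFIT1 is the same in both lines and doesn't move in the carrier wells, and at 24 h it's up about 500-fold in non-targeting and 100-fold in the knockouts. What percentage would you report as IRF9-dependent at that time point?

The baselines match, so the fold changes are directly comparable. Subtracting baseline gives 499 units of induction in the controls and 99 in the knockouts, and the fraction lost is 1 − 99/499, or 0.80.

Is it fair to call that response RIG-I-driven, given that lipid and RNA can trigger other pathways? Your carrier wells get the same lipid and virtually the same RNA mass, and IFIT1 stays flat, so delivery isn't inducing it. The ligand itself is a very small dose of purified triphosphate dsRNA, which suits RIG-I well, and 200 bp is short for efficient MDA5 activation. Other sensors are unlikely to contribute enough to move your figure.

In the sheet, average the two clones per genotype, calculate the percentage for each day, and give the mean and spread across the three days. I'd report that about 80% of IFIT1 induction at 24 hours is IRF9-dependent, with the remaining 20% persisting without IRF9, as expected from direct activation by IRF3.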